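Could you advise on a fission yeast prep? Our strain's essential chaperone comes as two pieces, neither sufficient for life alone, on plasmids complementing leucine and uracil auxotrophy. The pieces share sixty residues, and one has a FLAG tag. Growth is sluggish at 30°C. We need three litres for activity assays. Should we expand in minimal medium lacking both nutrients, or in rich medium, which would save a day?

Most people would worry about simple plasmid loss, but a cell left with only one of your pieces stops contributing.

What catches my eye is prolonged growth under a cost that some cells might avoid. Whichever cells pay least come to dominate the harvest. In T cell cultures carrying an HIV reporter, viral copies per cell decline over days, probably because cells expressing viral genes are overtaken by the others.

Your shared segment could let recombination restore an intact chaperone gene, making the second plasmid unnecessary. You would then credit the pieces with the whole protein's activity.

Take the minimal medium. In budding yeast living on overlapping halves, full-length protein can return after one nonselective night, while unbroken selection for both markers can keep it undetectable. For fission yeast that is only a suspicion, so check it. Leave out leucine and uracil at every stage, and blot each harvest with antibodies against both pieces, beside an intact control. Recombinants might keep both markers, so reject anything with a full-length band.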